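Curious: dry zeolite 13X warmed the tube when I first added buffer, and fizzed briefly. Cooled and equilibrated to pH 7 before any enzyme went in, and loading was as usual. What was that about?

That's normal for dry 13X. Water adsorbs very strongly in its pores, particularly around the sodium ions, and releases enough heat to warm the tube. The fizz was air and other adsorbed gas being pushed out as the water went in.

Since you cooled it and brought it to pH 7 before adding enzyme, and loading was as usual, carry on. Next time, add the powder gradually to plenty of buffer with the cap off, as larger amounts can get properly hot. Keep checking the pH too, because 13X tends to drift alkaline as its sodium exchanges for protons.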